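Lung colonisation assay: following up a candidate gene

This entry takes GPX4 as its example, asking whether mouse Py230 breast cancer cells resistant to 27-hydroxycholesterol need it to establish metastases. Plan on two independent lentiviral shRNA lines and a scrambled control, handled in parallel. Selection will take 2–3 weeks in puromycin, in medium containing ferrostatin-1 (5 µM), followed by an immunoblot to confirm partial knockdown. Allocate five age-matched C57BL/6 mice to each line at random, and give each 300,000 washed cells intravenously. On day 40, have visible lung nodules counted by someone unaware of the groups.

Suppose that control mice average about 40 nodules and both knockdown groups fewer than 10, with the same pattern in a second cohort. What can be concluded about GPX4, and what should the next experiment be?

Forty nodules from 300,000 cells represents about one visible colony per 7,500 cells, against fewer than one per 30,000 after knockdown. This is a loss of more than 75%, and two independent hairpins make an off-target explanation unlikely.

The knockdown cells might already be unhealthy at injection. To explain the result through viability alone, roughly three quarters would have to be dead or doomed, which would normally be conspicuous. The knockdown is partial, and 5 µM ferrostatin-1 is roughly fifty to a hundred times its usual half-effective concentration, so ferroptotic damage during selection should be small. Slower growth afterwards could contribute. A visible nodule needs roughly 17 doublings, and a 20% slowdown would cost about three, halving its diameter. That would still be a defect in colonisation, although in outgrowth rather than seeding.

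Protection also ends with washing. At roughly 2 picolitres per cell, the inoculum carries only picomoles of ferrostatin, or perhaps a hundred times more with membrane partitioning. This should disperse within hours at most, against 40 days in the mouse. The assay therefore exposes the GPX4 deficit as intended, but cannot show whether the cells would also suffer in a dish without the drug. That limits any claim of specificity without undoing the requirement in the animal.

The result supports the conclusion that these cells need GPX4 for efficient lung colonisation after intravenous injection. It does not establish that the need is peculiar to metastasis or to 27-hydroxycholesterol resistance, or that the lost cells die by ferroptosis. The next experiment should repeat the assay with shRNA-resistant GPX4, including its selenocysteine insertion element, alongside a catalytically inactive version. Only active enzyme should restore counts towards 40. Growth and survival should be measured in parallel for several days after ferrostatin withdrawal, and a liproxstatin-1 arm in mice would test the role of ferroptosis.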